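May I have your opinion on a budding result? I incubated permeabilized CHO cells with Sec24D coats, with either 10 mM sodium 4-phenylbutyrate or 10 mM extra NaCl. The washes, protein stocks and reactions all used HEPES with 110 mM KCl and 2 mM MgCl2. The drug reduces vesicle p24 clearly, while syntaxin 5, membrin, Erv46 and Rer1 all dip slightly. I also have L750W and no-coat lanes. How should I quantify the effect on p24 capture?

Each vesicle band reflects how many vesicles formed and how well the coat captured that cargo. Capture of p24 depends on the Sec24 B site, whose arginines bind the carboxylates of export signals and of your drug. When a buffer supplies 100 mM or more acetate, that anion can compete for the site and may mask inhibition. Your washes, stocks and reactions all use chloride, and sodium is matched, so this concern does not apply. Analyze the experiment as it stands.

Calculate the treated/control ratio for each protein. Confirm that syntaxin 5, membrin, Erv46 and Rer1 change together, then divide the p24 ratio by their mean ratio. This removes the fall in vesicle yield, which would otherwise exaggerate the loss of capture.

Treat the L750W lane in the same way to define complete blockade. Expect the drug to roughly halve p24 packaging and the mutant to leave around a fifth to a quarter after correction. Check that the no-coat lane is clean and that ribophorin I stays out of the vesicles, then report the corrected ratios across independent replicates.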